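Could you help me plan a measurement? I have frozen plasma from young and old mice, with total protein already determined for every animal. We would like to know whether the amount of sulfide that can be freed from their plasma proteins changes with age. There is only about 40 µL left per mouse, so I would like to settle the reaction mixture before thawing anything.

Your mixture needs only alkali, detergent and zinc. You may be tempted by recipes containing ascorbate, but it contributes nothing at 37 °C and strongly suppresses albumin's yield in NaOH at 80 °C.

Dilute plasma to 0.5 mg protein in 50 µL. Add 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then heat, capped and shaking, for 45 minutes at 95 °C.

Collect the pellet (8,000 g, 2.5 minutes) and give it three PBS washes. Resuspend it in 200 µL water, then add 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. After 30 minutes, compare absorbance at 663 nm with blanks and sulfide standards treated alike, and normalize to protein.

Spike one aliquot with albumin, because plasma lowers recovery modestly. Describe any age difference as a change in alkali-labile sulfur, since ordinary disulfides contribute too.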